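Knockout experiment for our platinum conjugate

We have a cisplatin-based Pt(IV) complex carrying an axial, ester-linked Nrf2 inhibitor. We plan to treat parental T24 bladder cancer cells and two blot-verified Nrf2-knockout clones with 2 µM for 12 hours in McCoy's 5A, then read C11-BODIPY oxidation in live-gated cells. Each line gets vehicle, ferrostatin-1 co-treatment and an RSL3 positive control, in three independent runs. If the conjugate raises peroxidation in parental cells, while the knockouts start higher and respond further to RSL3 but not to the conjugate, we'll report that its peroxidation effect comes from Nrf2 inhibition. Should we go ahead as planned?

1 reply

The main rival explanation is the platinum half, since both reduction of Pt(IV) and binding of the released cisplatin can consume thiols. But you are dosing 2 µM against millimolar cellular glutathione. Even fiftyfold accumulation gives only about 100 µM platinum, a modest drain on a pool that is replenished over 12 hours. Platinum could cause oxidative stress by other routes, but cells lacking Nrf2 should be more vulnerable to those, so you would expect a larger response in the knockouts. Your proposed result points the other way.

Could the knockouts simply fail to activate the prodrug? They might, and the argument against platinum holds only if they don't. Pt(IV) must be reduced to release either payload, and Nrf2 supports cystine import and the cell's thiol supply. Deleting it could slow release in both clones, leaving them flat even if platinum causes the parental response. Their higher baseline wouldn't exclude that, and RSL3 shows only that the assay has headroom.

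Reasoning can't tell us which reductant your complex depends on. Limited experimental evidence suggests that protein cysteines can do most of the reducing in cells, and labs disagree over whether glutathione is needed. Glutathione levels therefore can't settle this, and slower activation remains a risk to check in your own lines.

I would go ahead only with two additions. Give every line matched free cisplatin, which needs no reduction. Then compare uptake and release between genotypes, early and at 12 hours, using total cellular platinum and the fraction bound to DNA. If the knockouts respond to cisplatin but not the conjugate, suspect impaired uptake or activation. If uptake and release match, their lost response supports Nrf2 dependence. Until then, report only that the response is absent in the knockouts.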